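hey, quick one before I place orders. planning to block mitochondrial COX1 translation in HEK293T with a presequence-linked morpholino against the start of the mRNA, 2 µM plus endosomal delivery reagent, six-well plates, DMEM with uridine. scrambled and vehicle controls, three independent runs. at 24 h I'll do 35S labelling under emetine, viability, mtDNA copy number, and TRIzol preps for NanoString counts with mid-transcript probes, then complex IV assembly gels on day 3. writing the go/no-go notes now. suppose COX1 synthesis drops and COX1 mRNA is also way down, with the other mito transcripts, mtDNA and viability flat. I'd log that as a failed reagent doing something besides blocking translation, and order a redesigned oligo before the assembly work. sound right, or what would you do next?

Your rule assumes that a blocked message stays as abundant as a translated one, so I'd check that against the timing. Morpholinos don't recruit RNase H, but that only means they don't direct cleavage themselves. Human mitochondrial mRNAs have half-lives of very roughly one to several hours, and their survival depends on bound proteins and potentially on ribosome loading. If losing ribosomes shortened the COX1 half-life from, say, four hours to one, its level would settle at about a quarter of normal well before your 24-hour harvest. A working blocker could therefore give exactly your result, though labs disagree here: with ribosome inhibitors, some see COX1 mRNA fall, while others see it rise or stay flat.

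What else could do it? General toxicity or genome depletion fits poorly with flat viability and mtDNA. A transcription defect also seems unlikely, because COX1 is cut from the same long precursor as most of the unchanged messages. Faulty processing at the COX1 start remains possible, though that would still be an effect on your intended target.

I also wonder about carried-over oligo hiding the RNA from NanoString. A roughly 2 mL well holds 4 nmol, vastly more than the target, but the oligo binds the start and your probes sit several hundred bases away, so direct masking is implausible. Emetine is present only briefly and is shared by the controls, so it shouldn't explain a selective loss.

What one late sample can't tell me is whether translation or RNA fell first. Either way, less COX1 is being made, which is what the assembly experiment needs. By day 3, roughly three doublings should have diluted the old complex IV enough to show a defect.

I'd keep the oligo and go ahead with the assembly gels, logging that outcome as selective COX1 silencing with mRNA loss, mechanism unresolved. My one addition would be paired labelling and RNA counts at about 2, 4 and 8 hours, since synthesis falling first would support secondary decay. I'm fairly confident that redesigning now risks discarding a working reagent.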